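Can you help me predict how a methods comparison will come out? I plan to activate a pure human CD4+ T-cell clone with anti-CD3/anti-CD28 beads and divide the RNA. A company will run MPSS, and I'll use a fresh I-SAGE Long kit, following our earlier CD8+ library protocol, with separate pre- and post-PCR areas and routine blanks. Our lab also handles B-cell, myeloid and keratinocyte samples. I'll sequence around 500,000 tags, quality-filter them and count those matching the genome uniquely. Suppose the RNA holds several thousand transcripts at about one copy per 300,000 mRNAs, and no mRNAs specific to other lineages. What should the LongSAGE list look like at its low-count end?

At 500,000 tags, each rare transcript averages about 1.7 counts. Poisson sampling leaves roughly 19% unseen, 31% seen once, 26% twice and 23% three or more times. Filtering and unique matching will lower detection somewhat, while removing most sequencing-error tags.

Carryover from your other samples would need their amplified ditags or appreciable RNA to enter the preparation, which is unlikely with fresh reagents, separated areas and clean blanks.

Expect a long tail of thousands of genuine T-cell tags at one to three counts, including up to about four-fifths of those rare transcripts. Some error-derived singletons will remain, but there should be no B-cell, myeloid or keratinocyte signature.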